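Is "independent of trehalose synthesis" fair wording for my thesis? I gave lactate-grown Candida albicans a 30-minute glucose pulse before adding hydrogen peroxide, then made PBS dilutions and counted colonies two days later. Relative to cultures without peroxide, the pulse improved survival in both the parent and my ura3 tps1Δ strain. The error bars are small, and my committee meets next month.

That wording is premature. PBS itself kills tps1Δ cells, with hypoosmotic shock the suspected reason. If peroxide or glucose changes how many die there, your reference cultures won't correct it, and harm can look like reproducible protection.

Switch to matched prototrophs, since trehalose synthesis uses UDP-glucose. For each condition, plate after 20 minutes in PBS, 1 M sorbitol or growth medium, taking medium as full recovery. Assuming sorbitol performs well, use it throughout a fresh experiment. Lower the mutant's peroxide dose, keep it identical with and without glucose, and write your conclusion from those counts.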